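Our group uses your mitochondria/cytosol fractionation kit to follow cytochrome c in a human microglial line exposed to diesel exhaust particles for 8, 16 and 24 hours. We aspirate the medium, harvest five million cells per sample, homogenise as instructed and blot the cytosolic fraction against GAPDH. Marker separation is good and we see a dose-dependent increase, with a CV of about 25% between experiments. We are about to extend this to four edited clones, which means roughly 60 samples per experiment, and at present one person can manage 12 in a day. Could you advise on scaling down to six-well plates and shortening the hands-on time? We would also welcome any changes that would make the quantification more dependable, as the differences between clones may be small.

I'd replace homogenisation with digitonin extraction, and stop discarding the medium. Detached cells may have released the most cytochrome c, so losing them could distort differences between clones. Microglia may also export it in microvesicles, even with low LDH leakage, so cytosol alone could misrank clones.

1. Start with 0.5 to 1 million cells per well, staggering dosing so that time points finish together.
2. Titrate digitonin from 25 to 200 µg/mL in PBS with protease inhibitors. Choose the lowest concentration that releases GAPDH but not cytochrome c from untreated cells, checking every clone.
3. Spin the medium at 800 × g for 10 minutes at 4°C, keeping the supernatant. Pool floating and detached adherent cells and wash once.
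4. Extract in 100 µL for 5 minutes on ice, in timed batches of 12. Spin at 1,000 × g for 5 minutes, then clear the supernatant at 12,000 × g for 10 minutes. Lyse the combined pellets in 100 µL RIPA and freeze both fractions. Sixty samples should fit into a day.
5. Load equal volumes and divide pellet cytochrome c by VDAC, provided that holds steady. Report percentage loss from each clone's untreated control, with cytosol alongside. An ELISA is quicker at this scale once validated against your blots.

Export is uncertain with diesel, so first pellet each clone's treated and untreated 24 hour medium supernatant (10,000 × g, 30 minutes) and blot for cytochrome c and VDAC, which flags stray mitochondria. If extracellular cytochrome c is negligible throughout, cytosol/(cytosol + pellet) is adequate and corrects for mitochondrial content.

Diesel particles can adsorb protein, so check recovery from a particle-spiked lysate. Compare the new method with the kit once, and include parental cells in every batch. At a 25% CV, detecting a 30% difference takes roughly 12 experiments unpaired, so analyse by experiment and consider concentrating on one time point.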